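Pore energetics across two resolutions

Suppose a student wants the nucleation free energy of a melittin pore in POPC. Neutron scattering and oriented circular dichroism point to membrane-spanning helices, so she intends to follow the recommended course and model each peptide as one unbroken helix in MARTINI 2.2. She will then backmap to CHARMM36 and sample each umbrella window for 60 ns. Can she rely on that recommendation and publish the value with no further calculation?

She has the right default, but she still needs a comparison. The assigned secondary structure determines starting structures that survive tens of nanoseconds of atomistic sampling. A kinked assignment taken from the crystal gives a free energy about 25 kJ/mol above the helical one in cholesterol-free POPC, and only the helix gives a metastable pore there. Both profiles appear converged. Qualitative agreement with experiment does not validate the lower number, since an imposed helix may also persist and make the pore too cheap. Results also differ between laboratories, so the effect must be checked in her own system.

She should set 60° proper dihedrals with 400 kJ/mol force constants along the entire backbone, including its ends, and prepare a kinked version identically in the same membrane. Each needs three independent replicas. After backmapping and 50 ns of atomistic simulation, she should compare the number and shapes of pore-lining peptides, then compute both profiles however similar the pores look. Agreement within replica error lets her use the helix. Disagreement means publishing both as dependent on preparation.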